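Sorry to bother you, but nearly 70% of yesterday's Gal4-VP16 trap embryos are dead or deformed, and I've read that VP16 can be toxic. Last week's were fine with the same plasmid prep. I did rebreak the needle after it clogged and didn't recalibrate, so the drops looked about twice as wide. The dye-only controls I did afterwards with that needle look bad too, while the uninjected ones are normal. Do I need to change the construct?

No, keep the construct. You almost certainly injected too much, since a drop twice as wide holds eight times the volume, turning 1 nl into about 8 nl. A rebroken tip can also be blunt enough to tear embryos. VP16 can be toxic at high doses, but it can't explain the damaged dye-only controls, and the normal uninjected embryos clear the clutch and water.

For the next session:

1. Pull a fresh needle and break it to a fine, angled tip that enters without dragging.
2. Calibrate into mineral oil over a stage micrometer. A drop 125 µm across is about 1 nl, and 100 µm is about 0.5 nl. Match last week's volume and concentrations.
3. Spin the mix at full speed for a few minutes and load from the top to reduce clogging.
4. Recheck the drop after any clog, rebreak or pressure change, and make sure the needle doesn't leak between pulses.
5. Inject about 50 embryos with dye alone first, then the trap mix, and keep uninjected siblings. Compare them at 24 hours.

I expect both injected groups to recover. If the dye controls still look bad, make fresh dye and diluent and check your tip and pressure. If only the trap embryos suffer, halve the DNA dose, and consider the milder Gal4FF only if toxicity persists. In a trap where Gal4 lacks its own start codon, Gal4FF may be too weak to give lines, so compare its brightness with Gal4-VP16 in injected embryos before switching.

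I'd repeat the injection rather than rely on yesterday's survivors as founders.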